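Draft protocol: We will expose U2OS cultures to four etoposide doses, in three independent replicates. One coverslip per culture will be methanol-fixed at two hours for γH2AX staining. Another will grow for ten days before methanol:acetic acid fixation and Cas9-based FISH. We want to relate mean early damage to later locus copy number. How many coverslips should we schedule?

Comments: Splitting readouts between specimens can signal an untested belief that one procedure erases the other's signal. Durable features often persist, as collagen IV remains prominent in mass spectra after collagenase, probably through its resistant ends.

Indeed, although acid first largely abolishes histone staining, completed staining can survive it without crosslinking. Reports are mixed, so check before combining the assays in another project.

Here, survival cannot change the total. Your readings are ten days apart, and cells fixed at two hours cannot grow on. Keep the design:

1. Seed 24 coverslips, two per dose per replicate.
2. Fix and stain twelve at two hours.
3. Process the other twelve for FISH on day ten.
4. Pair the means by culture.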